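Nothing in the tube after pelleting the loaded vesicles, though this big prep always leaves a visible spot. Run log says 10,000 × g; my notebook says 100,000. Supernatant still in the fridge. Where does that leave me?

Your vesicles are very probably still in the supernatant, so the prep should be recoverable. I'd trust the run log, and 10,000 × g would leave most small vesicles in suspension. Just check that you're reading the right run and that the units really are × g.

Spin the supernatant today if you can, at 100,000 × g and 4 °C for your usual time, typically 70 to 90 minutes. Use the usual rotor, top up with cold PBS to the required fill, balance, and mark where the pellet should form. Confirm that the machine reaches speed before walking away. If you still have the first tube, rinse the pellet position with 50 to 100 µL PBS and keep that separately, in case anything came down unseen.

A day or two in the fridge is generally fine for the vesicles, so keep them there until the spin and avoid adding a freeze-thaw. The cargo is less certain, as some may have leaked or degraded, especially if it's unmodified RNA. Measure loading again on the recovered material and dose from that. If it has been closer to a week, I'd use this batch for a pilot and make a fresh one for anything quantitative.

Keep the new supernatant too. If there's still no spot, resuspend from the marked position anyway, giving it 20 to 30 minutes on ice, and compare that sample, the first rinse and the supernatant by particle count or a vesicle marker. Cargo signal alone won't distinguish vesicles from free cargo. If the vesicles are still in the supernatant, concentrate them on a 100 kDa filter and clean up by size exclusion. If they're scarce everywhere, they were probably lost earlier, during isolation or loading.

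Note the actual speed and the time in the fridge in your notebook, and if the 10,000 came from a saved program, correct it before the next run.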